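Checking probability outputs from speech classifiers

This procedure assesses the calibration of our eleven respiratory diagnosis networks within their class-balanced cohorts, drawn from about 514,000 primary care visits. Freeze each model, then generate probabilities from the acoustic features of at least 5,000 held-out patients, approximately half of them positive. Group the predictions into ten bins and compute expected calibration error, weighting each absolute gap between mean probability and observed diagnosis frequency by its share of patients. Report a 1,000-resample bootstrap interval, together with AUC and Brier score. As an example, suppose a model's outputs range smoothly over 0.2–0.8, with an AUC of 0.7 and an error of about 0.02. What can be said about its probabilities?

The probabilities are well calibrated for the class-balanced cohort. On average, predicted and observed frequencies differ by about two percentage points, so among patients assigned a probability of 0.7, close to 70% should have the diagnosis.

One might ask whether the small error depends on where the bin boundaries fall. Binning hides miscalibration when overprediction and underprediction cancel within a bin, and it exaggerates error when bins contain too few patients. Here, the outputs are spread smoothly, and each bin covers only about 0.1 or less through most of the range. Concealing a large error would require the true diagnosis frequency to swing sharply above and below the prediction within those narrow intervals, which is implausible for a smooth score of this kind. The usual faults, such as general overconfidence or a constant offset, extend across several bins and would be visible.

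The bins are also well filled. With 5,000 patients, ten equal-count bins hold 500 each, while equal-width bins give six occupied groups averaging about 830. Each observed frequency then has a standard error of roughly 0.02, and even a perfectly calibrated model would show a calibration error of roughly 0.01–0.02 from sampling alone. The measured value is near that floor, and moving the boundaries should change it by only some thousandths, leaving the conclusion intact.

The AUC describes a separate property. At 0.7, discrimination is modest, and the model appropriately avoids predictions near zero or one. A Brier score of roughly 0.22 would be expected, compared with 0.25 for always predicting 0.5.

Record the model as well calibrated with modest discrimination at approximately 50% prevalence, and give the bootstrap interval alongside the estimate. For use at another prevalence, first adjust the predicted odds to that base rate.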